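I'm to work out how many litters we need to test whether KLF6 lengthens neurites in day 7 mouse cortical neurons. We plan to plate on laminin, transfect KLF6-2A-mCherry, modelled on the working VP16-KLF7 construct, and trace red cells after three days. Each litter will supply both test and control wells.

Variation between litters is the obvious concern, but each carries its own control. What my calculation really assumes is that a protein will tolerate an attachment because its relative does. Attachments can change a protein's activity or abundance, even in glowing cells, and a sample sized for the full effect may miss the remnant.

Here the attachment is the 2A link joining KLF6 to mCherry. In rat cortical neurons it can remove about two thirds of the growth effect, for unknown reasons, although VP16-KLF7 works that way. For mouse that's only a suspicion, but a third of the effect would need roughly nine times the replication. I could easily end up calling an active gene inactive.

So I'll budget for untagged KLF6, with its stop codon, and mark cells with a separate EGFP plasmid, one part to four parts test plasmid. Controls get EBFP in the same backbone, at equal total DNA. I'll start with three litters and at least 200 green neurons per condition, immunostain to confirm elevated KLF6, and set the final number from those culture means.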